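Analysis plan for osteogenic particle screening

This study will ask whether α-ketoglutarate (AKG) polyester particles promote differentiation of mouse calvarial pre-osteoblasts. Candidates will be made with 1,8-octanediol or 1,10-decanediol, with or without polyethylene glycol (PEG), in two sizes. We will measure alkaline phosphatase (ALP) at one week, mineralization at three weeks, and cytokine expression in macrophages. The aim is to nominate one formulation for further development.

A result pooled across all AKG particles could wrongly suggest that they do nothing, because changing the diol can reverse the effect. Cells engulf the particles, and each AKG is released with one diol. Decanediol particles tend to suppress differentiation and amplify macrophage inflammation, whereas octanediol particles promote differentiation with little cytokine change. Diol identity will therefore be the primary comparison, and tolerability will outrank slow release.

1. We will stir equimolar AKG and diol at 120 °C under vacuum for 36 hours without catalyst. Copolymers will include 6 kDa PEG at the same mass as AKG, aiming for about 13% by weight from the NMR peak near 3.65 ppm.
2. We will precipitate plain polymers from dichloromethane into methanol, and copolymers from methanol into water.
3. We will emulsify 50 mg of polymer in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol. Homogenization should give roughly 1 µm particles, and two minutes of probe sonication roughly tenfold smaller ones.
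4. We will titrate sizes separately in 24-well plates, around 60 µg per well for large particles and 20–30 µg for small ones.
5. We will match free-diol controls to maximum exposure. In mM, this is the dose in µg/mL divided by 256 for octanediol or 284 for decanediol, after subtracting any PEG mass. A harmless free-diol result will not clear a formulation, since uptake may concentrate exposure.
6. We will require both ALP and mineralization to exceed untreated, diol-only and size-matched PLGA controls across independent cultures.
7. We will test macrophages with and without lipopolysaccharide and reject candidates that amplify inflammation.
8. We will then rank the remaining candidates, expecting small octanediol particles containing PEG to lead.

That expectation rests on limited culture evidence for two diols. We will measure AKG release before attributing any advantage to faster hydrolysis.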